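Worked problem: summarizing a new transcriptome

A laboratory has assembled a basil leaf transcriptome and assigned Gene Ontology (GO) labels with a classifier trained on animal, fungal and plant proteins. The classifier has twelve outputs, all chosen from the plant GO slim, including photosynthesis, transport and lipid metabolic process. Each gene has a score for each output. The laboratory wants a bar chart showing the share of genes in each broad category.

Count the labels as they stand. Apply the classifier's validated score thresholds, and count each gene once in every category it passes. For each bar, calculate 100 × genes in the category ÷ genes scored. Report how many genes received no label, and explain that the bars need not sum to 100 because categories overlap.

More care is needed when a predictor can return terms from the whole ontology and its output must be restricted to plants. Cutting away forbidden terms with their descendants can then erase valid functions, since some terms curated for plants lie beneath terms defined around animals. In that setting, one builds a vocabulary upward from experimental annotations across the clade, examines the conflicts, and transfers excluded predictions to their closest permitted ancestors.

Here, all twelve outputs already belong to the plant slim. Although the training proteins came from several kingdoms, the classifier cannot emit an animal-only label. There is no branch to cut and no prediction to transfer, and a slim provides enough detail for the intended overview.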